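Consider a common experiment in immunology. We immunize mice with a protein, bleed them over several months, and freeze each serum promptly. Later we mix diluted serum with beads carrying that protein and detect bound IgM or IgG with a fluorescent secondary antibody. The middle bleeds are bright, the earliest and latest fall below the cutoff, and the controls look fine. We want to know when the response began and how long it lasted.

Such serum contains active complement, which probably obstructs the secondary antibody and can lower signals roughly two- to tenfold. Weak samples turn negative while strong controls stay positive, so the response looks too short. Dilution can rescue abundant IgG, but scarce IgM stays hidden. So heat the serum at 56°C for 30 minutes, then test at 1:20. Set each isotype's cutoff at the mean plus three standard deviations of identically heated negatives. Results differ between laboratories, so first compare heated and unheated aliquots, and keep heating only if it better separates weak positives from negatives.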